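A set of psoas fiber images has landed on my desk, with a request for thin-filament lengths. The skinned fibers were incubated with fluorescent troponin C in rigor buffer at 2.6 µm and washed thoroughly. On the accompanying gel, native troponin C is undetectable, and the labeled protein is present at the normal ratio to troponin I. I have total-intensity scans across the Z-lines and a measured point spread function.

Could the I-band have taken more than its share? Partial exchange in rigor can favor sites outside overlap, probably through easier access. Here, though, replacement is essentially complete, so the slow sites have filled too.

I'll use the ordinary model, with a uniformly labeled segment on each side of the Z-line, convolved with the point spread function, and fit length, amplitude and background. Separate zonal densities would only add uncertainty. Labeling patterns vary between labs, so I'll glance at the residuals near the A-band edge before sending the lengths.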